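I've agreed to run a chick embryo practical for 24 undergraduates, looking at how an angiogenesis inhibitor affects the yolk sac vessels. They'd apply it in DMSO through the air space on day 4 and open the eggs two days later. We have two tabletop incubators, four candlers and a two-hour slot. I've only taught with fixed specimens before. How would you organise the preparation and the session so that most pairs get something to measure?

I'd dose the eggs yourself on day 4 and use the two-hour slot for opening and measuring on day 6. If students must do the dosing, they'll need a short extra visit, or they can practise on spares during the session.

Give each of the 12 pairs two treated and two vehicle eggs, coded for blind scoring. To have those 48 alive, set about 80 on their sides, capacity permitting, six days before class. Use eggs under a week old, at 37.5°C and 55% humidity, turning until dosing and splitting both treatments between the incubators.

Rehearse two or three weeks ahead with about 30 eggs, comparing vehicle with three doses at threefold steps around a published chick dose. Choose one that visibly thins the vessels while leaving at least 80% alive, and keep the photographs as backup data. If air space dosing proves too patchy, window the eggs and apply the drug on a filter disc, which gives a clearer local effect but takes more preparation.

On day 4, candle, discard eggs without vessels and mark the air space. Wipe with 70% ethanol, pierce the blunt end and deliver 50 µl of warm saline containing the drug and at most 5 µl DMSO, checking that it stays dissolved. Tape the hole and lay each egg on its side before starting the next, then incubate it that way with the top marked. Even a few minutes upright may cost embryos, probably because they float just beneath the solvent. Wear gloves, as these inhibitors are often teratogenic. Candle again on the morning of the class and replace dead eggs, noting losses per group.

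Allow 20 minutes for a demonstration, 15 for candling with three pairs per lamp, 40 for opening and photographing, 30 for measuring and 15 for pooling results and clearing up. Have students open one egg at a time from the marked side, first drawing 2 to 3 ml of albumen from the pointed end to lower the embryo. They should moisten the white membrane with warm saline before peeling it, and photograph immediately beside a scale. They can count vessel crossings on a standard grid. Show them how to avoid the balloon-like allantois, which has its own vessels, and agree humane killing and disposal with your welfare officer beforehand.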